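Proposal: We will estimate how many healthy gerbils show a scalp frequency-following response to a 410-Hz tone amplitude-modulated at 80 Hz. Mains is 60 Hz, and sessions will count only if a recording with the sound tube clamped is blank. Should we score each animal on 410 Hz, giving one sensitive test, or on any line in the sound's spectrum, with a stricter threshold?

Review: Earphone leakage would be my usual concern, but your clamped control covers it. What catches my attention is that the first option makes one signal compulsory. Real cases lacking such a signal disappear as a class. Food microbiologists meet this when they require fingerprints from two DNA-cutting enzymes and lose entire Listeria clones that give a pattern with only one.

Your compulsory signal is the carrier. Some healthy humans respond detectably only at a sideband, so you might underestimate prevalence, although in gerbils that is just a suspicion.

Take the second option. Specify 330, 410 and 490 Hz beforehand, none being a mains harmonic, and accept any at 0.05/3. Run the whole rule on equally many silent epochs. If gerbils share the effect, sideband-only passes should exceed the false-positive rate and recur on retesting.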